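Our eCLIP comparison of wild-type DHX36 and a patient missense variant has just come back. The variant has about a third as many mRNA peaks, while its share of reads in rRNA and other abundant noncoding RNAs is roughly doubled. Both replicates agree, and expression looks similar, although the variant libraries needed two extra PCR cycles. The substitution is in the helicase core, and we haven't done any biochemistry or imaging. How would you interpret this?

My leading interpretation is that the variant binds mRNA less productively, so background makes up more of its libraries. Two extra PCR cycles suggest up to about fourfold less recovered material, so the doubled rRNA share could reflect unchanged or even lower absolute binding. Lower library complexity also costs peaks, so a third as many doesn't mean a third as much binding.

The main alternative is real redistribution. A core substitution that impairs ATP turnover can leave a helicase stuck on abundant RNAs, with little protein free for its targets, although simple trapping would tend to maintain or raise RNA yield. The variant could also be partly misfolded, mislocalized or poorly immunoprecipitated, none of which similar expression excludes. Agreement between replicates doesn't separate these possibilities.

I'd first downsample to equal numbers of deduplicated, uniquely mapped reads and call peaks again. Then compare enrichment over each sample's size-matched input across the combined peak set, using repeat-aware mapping for rRNA. The same sites with uniformly weaker signal and no gains elsewhere would favor reduced binding or recovery. Selective loss at G-rich, quadruplex-forming sites would suggest a substrate-specific defect, while new, input-enriched sites on noncoding RNAs would support redistribution.

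At the bench, the most useful experiment is a repeat crosslinked IP with labeled RNA on the membrane, normalized to recovered DHX36. Less RNA per protein supports weaker engagement, and equal or more points toward redistribution. Add a soluble versus pellet blot and immunofluorescence with a stress granule marker. If the protein behaves normally, purify it and measure quadruplex binding and ATP-dependent unwinding beside wild type and an ATPase-dead control. Repeat the binding with ATP and excess rRNA, since a variant that releases poorly could bind a pure target well yet miss it in cells.

For now, I'd report reduced recovery of mRNA sites with the variant, and hold off on claiming increased rRNA binding.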